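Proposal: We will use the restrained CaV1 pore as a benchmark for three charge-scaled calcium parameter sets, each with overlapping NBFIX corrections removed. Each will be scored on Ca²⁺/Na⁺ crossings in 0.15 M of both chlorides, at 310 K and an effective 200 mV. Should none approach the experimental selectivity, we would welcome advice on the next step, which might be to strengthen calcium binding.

Review: Correcting the ion interactions twice would be the obvious fear, but the overlapping terms have been removed. However, the benchmark forces the system much harder than the measurements it is meant to match. Heavy forcing can flatten the difference between an easy path and a difficult one, and parameters then take the blame for the test conditions.

The easy path here is Ca²⁺ knocking another Ca²⁺ onward, and the difficult one is Na⁺ squeezing past them. The field probably assists the latter or disturbs the blockers. All three sets could fail, and strengthening the binding would then distort a model that may have been adequate.

Before refitting anything, halve the voltage. A charge-scaled CaV1 pore that passes the ions about equally at 200 mV can favour Ca²⁺ some thirtyfold at 100 mV. Give every set the same effective voltage of about 100 mV, calculating the field separately from V = fELz, where f is that set's scaling factor, E the input field and Lz the box height. Allow tens of microseconds each, and rank the sets only where the counting uncertainty permits.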